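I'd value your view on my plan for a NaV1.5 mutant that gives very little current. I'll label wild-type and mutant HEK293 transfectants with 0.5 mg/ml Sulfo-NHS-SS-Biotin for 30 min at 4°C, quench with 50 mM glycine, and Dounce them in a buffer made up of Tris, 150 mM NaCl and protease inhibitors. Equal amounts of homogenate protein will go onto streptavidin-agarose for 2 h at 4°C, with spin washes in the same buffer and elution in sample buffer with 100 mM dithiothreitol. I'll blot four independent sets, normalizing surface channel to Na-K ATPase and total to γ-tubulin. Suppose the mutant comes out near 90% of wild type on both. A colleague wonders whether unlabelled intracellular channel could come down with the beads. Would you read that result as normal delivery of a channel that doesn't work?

Direct sticking to agarose is usually minor, but I see no detergent in your buffer. Douncing leaves channels in membrane fragments and vesicles, so one biotinylated protein can pull down a whole piece, along with trapped or attached internal membranes. Detergent-free washes won't clear those, and large debris will pellet with the beads. An ER-retained mutant with normal total expression could then look normally delivered, and Na-K ATPase normalization wouldn't reveal it.

So no, I wouldn't yet read 90% as normal delivery. Solubilize in about 1% Triton X-100, clear the lysate, wash with detergent, and believe the result if it persists with calnexin-free eluates and a clean no-biotin control.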